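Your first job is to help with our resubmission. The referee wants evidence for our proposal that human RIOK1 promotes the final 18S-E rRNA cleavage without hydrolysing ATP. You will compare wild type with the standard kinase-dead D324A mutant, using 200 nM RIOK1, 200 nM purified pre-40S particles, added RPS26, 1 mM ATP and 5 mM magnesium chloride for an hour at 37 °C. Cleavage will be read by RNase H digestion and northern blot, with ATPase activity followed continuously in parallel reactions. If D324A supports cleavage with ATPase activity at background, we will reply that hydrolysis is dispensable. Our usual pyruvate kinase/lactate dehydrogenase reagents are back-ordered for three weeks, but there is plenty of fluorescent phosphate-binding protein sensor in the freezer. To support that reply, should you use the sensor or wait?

The reply depends on a negative result, so what matters is how much hydrolysis could hide within background. With RIOK1 and particles both at 200 nM, one ATP per cleavage would yield at most 200 nM product. In the coupled assay, that changes NADH absorbance by only about 0.0012 over a 1 cm path, which is easily lost in an hour's drift. Waiting would therefore not strengthen the argument.

The sensor can resolve tens of nanomolar phosphate in clean solutions, and magnesium and ATP do not themselves prevent its use. Contaminating phosphate matters more. An assumed 0.1% in 1 mM ATP contributes 1 µM, which uses up sensor capacity, and ATPases accompanying the particles could add a rising background. A small phosphate spike into the complete reaction would show whether the necessary sensitivity remains.

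Even a sensitive, flat trace, however, means no hydrolysis only if the products are released. RIO kinases can form a phosphoaspartate intermediate, and ADP or phosphate could remain bound on the particle. D324A might lose measurable turnover yet manage one slow event in an hour, which could suffice with equimolar enzyme. This is a risk rather than an established property of the mutant, but neither assay would exclude it, since both detect free products. The direct test is whether cleavage persists when hydrolysable ATP is unavailable.

The sensor is, with high confidence, the better choice, so the work should start now. Confirm that it resolves a spike of 100 to 200 nM phosphate in the complete mixture, and compare cleavage by both proteins in ATP-depleted preparations given either ATP or ATP-free AMP-PNP. Reply that hydrolysis is dispensable only if cleavage also persists with the analogue, and otherwise claim only that it proceeds without detectable phosphate release.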